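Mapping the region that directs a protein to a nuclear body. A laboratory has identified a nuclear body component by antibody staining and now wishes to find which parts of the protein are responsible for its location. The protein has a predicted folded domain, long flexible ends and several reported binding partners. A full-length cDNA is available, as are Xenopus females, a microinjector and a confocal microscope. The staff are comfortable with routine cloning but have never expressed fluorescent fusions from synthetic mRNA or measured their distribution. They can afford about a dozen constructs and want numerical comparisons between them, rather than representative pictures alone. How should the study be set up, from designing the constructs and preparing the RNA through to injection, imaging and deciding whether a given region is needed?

Express GFP fusions in oocytes and compare their enrichment in the body over the nucleoplasm, using deletions to test necessity and isolated fragments to test sufficiency. First confirm that the full-length fusion matches the antibody pattern, since otherwise there is no targeting to lose. If it is intact and nuclear but not enriched, try it in embryos (100 to 500 pg at the one- or two-cell stage, imaged after gastrulation) and map there if it localizes. Oocyte bodies are already assembled, so a stable core subunit may find its binding sites filled. This probably explains why tagged dyskerin accumulates in embryo but not oocyte nucleoli, though other bodies may differ.

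- Start with eight constructs: full-length protein tagged at either end, deletions of each of the three regions, and each region alone. Add a GFP control and reserve three for finer deletions or partner-binding mutations. Cut outside predicted secondary structure, use monomeric GFP with a flexible linker, and give every construct the same nuclear localization signal so that failed import isn't mistaken for failed targeting.

- Clone into pCS2+ or a similar vector, linearize beyond the polyadenylation signal and make capped RNA with an SP6 kit. Work RNase-free, check for a single gel band and freeze aliquots at minus 80°C.

- Inject about 20 defolliculated stage V or VI oocytes per construct in the cytoplasm, using 20 to 50 nl. Pilot 1, 5 and 15 ng, choosing the lowest measurable dose, and include RNA for a red marker of the body. Incubate for 24 to 48 hours at 18°C, then check fusion sizes on an anti-GFP blot.

- Isolate nuclei under mineral oil, which retains soluble protein, and mount with a spacer. Image promptly at a consistent depth with fixed settings and no saturated pixels.

- Outline bodies using the red marker, so that nontargeting mutants are still measured. Subtract background from uninjected nuclei and divide body intensity by nearby nucleoplasm. Average 10 to 20 bodies per nucleus and about ten nuclei per construct, repeating in three frogs as the independent replicates.

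Call a region necessary if deleting it consistently brings enrichment near the GFP control at comparable nucleoplasmic brightness. A partial fall means it contributes. If no single deletion works, remove both flexible ends, since weak interactions often add up. A fragment that targets alone may be binding the endogenous full-length protein, so test that before calling it an independent signal.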